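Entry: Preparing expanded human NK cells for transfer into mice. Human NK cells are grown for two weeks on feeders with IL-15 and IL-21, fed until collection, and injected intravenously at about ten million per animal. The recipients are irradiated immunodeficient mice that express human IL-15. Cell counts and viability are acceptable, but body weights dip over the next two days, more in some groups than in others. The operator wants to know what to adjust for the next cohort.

Wash the cells and culture them without any cytokines, including IL-15, for the final two to four days, starting with two. Cells fed until harvest arrive activated and can cause acute weight loss whose severity depends on the donor. Resting can prevent this without reducing engraftment. Irradiation worsens the loss, so give NOG-IL-15 mice only 0.9 Gy, four days before transfer. Evidence is limited and results vary between laboratories, so pilot each donor beside irradiation-only controls, weighing daily and checking blood engraftment weekly.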